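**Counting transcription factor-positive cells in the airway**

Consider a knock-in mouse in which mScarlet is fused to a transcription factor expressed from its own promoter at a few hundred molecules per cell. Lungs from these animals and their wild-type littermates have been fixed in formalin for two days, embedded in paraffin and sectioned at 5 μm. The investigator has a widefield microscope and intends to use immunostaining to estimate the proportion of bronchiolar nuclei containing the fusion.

Immunostain for the tag, as intended, using a sensitive detection system. After dewaxing and rehydration, carry out the retrieval specified for an antibody that recognizes mScarlet. Block the sections, apply primary and secondary antibodies, and counterstain with DAPI. Add signal amplification if necessary. Set the detection threshold using wild-type lung stained and imaged identically, then divide the number of positive bronchiolar nuclei by the total examined.

A different order of work suits tissue in which a strong viral promoter has filled cells with mScarlet or TagGFP2. There, the portion of fluorescence that outlasts embedding can be sufficient by itself, so a section is dewaxed, rehydrated, mounted and viewed before any heat retrieval. Because laboratories disagree about how well this works, users should confirm it on known positive tissue with an adjacent antibody-stained section.

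That shortcut depends on a large surplus of protein. A few hundred molecules spread through a nucleus are difficult to distinguish from lung autofluorescence even before processing dims them. An unstained preview could not supply the count, and the conventional two-day procedure is time well spent.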